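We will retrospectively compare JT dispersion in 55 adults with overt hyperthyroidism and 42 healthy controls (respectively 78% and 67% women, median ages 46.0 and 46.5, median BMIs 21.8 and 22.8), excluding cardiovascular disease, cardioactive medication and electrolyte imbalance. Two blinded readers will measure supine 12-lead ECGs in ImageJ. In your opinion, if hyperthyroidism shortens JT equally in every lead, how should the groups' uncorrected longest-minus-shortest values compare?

The JT interval runs from the end of the QRS complex to the end of the T wave, and its dispersion is the longest value minus the shortest across the leads. It therefore measures how much the leads differ, and subtracting the same amount from all of them cancels out. If a person's intervals span 280 to 320 ms and each shortens by 30 ms, they span 250 to 290 ms, and dispersion is still 40 ms.

Could the make-up of the groups introduce a difference anyway? That would require a sizeable imbalance in something that strongly affects dispersion. The median ages differ by six months and the BMIs by one unit, both within the normal range. The proportion of women differs by 11 percentage points, so even a generous sex difference of 10 ms would shift the group mean by only about 1 ms. That is well below the error in locating the end of a T wave, and these imbalances are too small to change the expectation. The exclusions remove the main clinical causes of altered repolarisation.

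If hyperthyroidism shortens JT by the same number of milliseconds in every lead, the two groups should have essentially the same uncorrected JT dispersion, apart from sampling and measurement variation, even though the patients' JT intervals are shorter. Clearly greater dispersion in the patients would argue against uniform shortening.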